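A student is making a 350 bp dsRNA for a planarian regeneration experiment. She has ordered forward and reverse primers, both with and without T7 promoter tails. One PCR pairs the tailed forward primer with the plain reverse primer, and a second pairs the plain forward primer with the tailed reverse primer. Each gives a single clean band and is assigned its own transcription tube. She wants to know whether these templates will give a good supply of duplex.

**1. What is the usual way to make dsRNA, and what is its flaw?**

Most people put a T7 promoter at each end of one template and make both strands together. In vitro, this gives severalfold less than outward-facing promoters with separate target copies, probably because polymerases travelling in opposite directions interfere.

**2. Does that flaw affect this student?**

No, it does not. Although she uses two tailed primers, they never enter the same PCR. Every template molecule carries one promoter, so no polymerase meets another head-on. Her templates suit ordinary run-off transcription, and a new construct would remove no obstacle.

**3. How should she finish the preparation?**

She should purify the templates, transcribe each for about two hours at 37°C, and then combine equimolar amounts of the RNAs. Brief heating and slow cooling will anneal them. She should then digest with DNase and RNase T1, purify, and check for a 350 bp band on a native gel. The yield in micrograms is A260 × 46.5 × dilution factor × volume in mL.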